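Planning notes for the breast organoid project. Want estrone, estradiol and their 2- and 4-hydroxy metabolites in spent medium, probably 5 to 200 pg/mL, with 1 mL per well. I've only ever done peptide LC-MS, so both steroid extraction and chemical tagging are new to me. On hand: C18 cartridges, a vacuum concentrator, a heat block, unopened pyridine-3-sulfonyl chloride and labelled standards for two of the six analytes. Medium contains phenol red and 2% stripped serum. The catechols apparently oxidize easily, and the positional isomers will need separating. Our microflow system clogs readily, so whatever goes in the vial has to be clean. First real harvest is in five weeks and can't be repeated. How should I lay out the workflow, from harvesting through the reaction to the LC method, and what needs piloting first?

I'll stabilize at harvest, solvent extract, derivatize, then desalt on C18. Catechol survival and isomer separation need piloting first.

- Harvest onto ice, adding 1 mg/mL ascorbic acid and 50 pg of each labelled standard. Spin and freeze at -80 °C. I'll order the missing labels now, preferably carbon-13, prioritizing catechols.
- Extract twice with 3 mL MTBE, leaving protein and most phenol red behind. Dry without heat.
- Add 50 µL of 0.1 M sodium bicarbonate (pH 10, with ascorbate) and immediately 50 µL of fresh reagent, 1 to 2 mg/mL in acetone. Heat for 15 minutes at 60 °C. Catechols should take two tags.
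- Dilute with water, load onto conditioned C18, wash with water and 30% methanol, and elute with acetonitrile. Dry, redissolve in 40 µL of 50% methanol and spin hard.
- Inject 5 µL through an inline filter onto a phenyl-hexyl column, trying 40 to 90% acetonitrile with 0.1% formic acid over 20 minutes, in positive MRM. If isomers overlap, I'll try methanol.

Weeks one and two cover transitions and separation. Week three tests medium spiked at 5, 20 and 200 pg/mL, including freezing, with spikes before and after extraction to locate losses. Week four is a full rehearsal with matrix calibrators and cell-free blanks, since stripped serum can retain estrogens. If 5 pg/mL is out of reach, I'll pool wells.

If salt still gets through, I'll replace the buffer with quinuclidine in acetonitrile, since the more familiar catalyst DMAP can give much less tagged estradiol with this reagent. The other five analytes may behave differently, especially the catechols, so I'd check their absolute peak areas against buffer before switching.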